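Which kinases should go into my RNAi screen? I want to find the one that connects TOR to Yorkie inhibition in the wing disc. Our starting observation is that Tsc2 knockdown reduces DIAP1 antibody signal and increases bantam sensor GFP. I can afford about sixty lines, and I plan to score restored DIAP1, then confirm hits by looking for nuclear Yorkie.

**Best answer:** Tsc2 knockdown raises TOR, which can reduce DIAP1 and bantam together with no measurable Yorkie inhibition. Your connecting kinase may not exist, although the evidence remains limited. Before ordering, test fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer against a Yorkie-knockdown control, adding ChIP for occupancy if results conflict. If they hold steady, redesign the screen around DIAP1 regulation. Confirm hits with reporters too. Knockdowns that strongly inhibit TOR could pass your localization test, because pouch Yorkie then loses phosphorylation and enters nuclei even as target binding and transcription decline.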